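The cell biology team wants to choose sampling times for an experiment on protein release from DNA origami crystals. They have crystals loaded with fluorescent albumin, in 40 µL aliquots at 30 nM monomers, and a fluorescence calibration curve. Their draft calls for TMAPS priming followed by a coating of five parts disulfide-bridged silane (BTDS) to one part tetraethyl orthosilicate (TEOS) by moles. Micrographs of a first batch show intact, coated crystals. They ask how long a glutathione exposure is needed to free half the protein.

Remake the coating without TEOS before measuring release. Although BTDS supplies about 91% of the silicon in that blend, the crystals may stay whole in glutathione. TEOS probably lays down a permanent network before the bulky BTDS contributes much. A time course could then measure leakage from intact crystals and be mistaken for slow disassembly.

1. Add 0.75 µL of TMAPS, diluted 1:9 in methanol, to a fresh aliquot and shake for 30 minutes at 4°C. This prepares the DNA for silica growth.
2. Add about 1.9 µL of undiluted BTDS alone. The large dose compensates for its sluggish reaction.
3. Bring the tube to room temperature in stages over about eight hours, then shake overnight to let the coating develop.
4. Prepare bare and TEOS-coated crystals, which define unprotected and permanently protected behavior.
5. Incubate each type for three hours with and without fresh 10 mM glutathione. Wash, then give them at least three hours in magnesium-free Tris-acetate-EDTA. Reduced crystals can retain much of their silica and may collapse only when magnesium is withdrawn.
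6. Confirm by electron microscopy that disassembly is confined to bare and reduced BTDS crystals. If unreduced BTDS crystals break, increase dose and time, since release would otherwise need no trigger.
7. Expose validated crystals to glutathione for a range of times, keeping the subsequent wash and chelation constant. Run unreduced partners to measure background leakage.
8. Pellet the solids and use the calibration curve to total the protein in all supernatants and washes. Divide by the amount loaded and subtract the unreduced fraction to obtain triggered release.
9. Place sampling times around the exposure that gives one half. Report that this value includes magnesium removal, because cells may behave differently.

The warning about blends rests on little evidence, and other laboratories' findings are mixed. Take the existing batch through steps 5 and 6 to check it in your own system.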